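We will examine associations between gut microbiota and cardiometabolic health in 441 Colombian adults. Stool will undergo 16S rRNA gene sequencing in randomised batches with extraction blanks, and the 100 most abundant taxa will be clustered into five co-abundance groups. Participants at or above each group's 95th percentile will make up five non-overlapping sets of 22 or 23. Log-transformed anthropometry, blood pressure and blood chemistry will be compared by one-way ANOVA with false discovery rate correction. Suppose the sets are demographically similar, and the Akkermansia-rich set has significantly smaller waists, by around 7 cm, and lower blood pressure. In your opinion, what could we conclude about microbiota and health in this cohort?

You could conclude that microbiota composition is associated with cardiometabolic health in this cohort: people with the most Akkermansia-rich communities have smaller waists and lower blood pressure than those dominated by the other groups. As the study is cross-sectional, this does not establish cause.

Only about 110 of the 441 participants enter the comparison, so could choosing extremes have created the association? That would require selection to depend on health as well as microbiota, or to bring in some unrelated imbalance. Here the sets are defined by microbiota alone, do not overlap and are demographically similar. If microbiota and health were unrelated, picking microbial extremes would not systematically separate waists or blood pressure. It does sharpen a real contrast, so the 7 cm describes these sets, and people with intermediate communities would probably differ less.

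Randomised batches and blanks make a technical explanation unlikely, and false discovery rate correction addresses the multiple outcomes. Report the association with its confidence intervals, attributing it to the co-abundance group as a whole.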